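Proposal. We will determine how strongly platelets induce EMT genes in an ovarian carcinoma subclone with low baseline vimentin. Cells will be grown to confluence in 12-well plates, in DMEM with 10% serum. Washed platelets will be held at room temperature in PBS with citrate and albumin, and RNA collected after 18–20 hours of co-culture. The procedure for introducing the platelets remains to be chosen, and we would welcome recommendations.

Review. Cells that are already mesenchymal can leave little room for induction, but your subclone's low baseline answers that objection.

I would concentrate on the handover. You preserve a sensitive agent in a protective solution, then release it into one designed for a different occupant. Whenever the second solution permits activation, some of the agent's capacity may be spent before it reaches its destination, and the measured effect will be too small.

Citrate keeps free calcium low around your platelets, whereas DMEM offers about 1.8 mM. Direct addition can blunt EMT gene expression, probably because of nonspecific activation, although that mechanism hasn't been measured directly. You could end up describing a responsive subclone as weak.

I recommend chelating most of the calcium at the last moment. Give each well about 440 µL of fresh medium, add EGTA, and follow immediately with platelets to 2 × 10⁷/mL, calculating both on the final volume. Start from 2 mM, roughly equimolar with the calcium, which can enhance vimentin induction. Don't add extra for safety, since above 3 mM the response can all but disappear. As this window rests on little evidence, first compare 0, 1, 1.5, 2, 2.5 and 3.5 mM with buffer, platelets and 20 ng/mL TGF-β. Adopt the concentration giving the greatest platelet induction with no change in baseline, TGF-β response or attachment, and repeat the titration if you change medium.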